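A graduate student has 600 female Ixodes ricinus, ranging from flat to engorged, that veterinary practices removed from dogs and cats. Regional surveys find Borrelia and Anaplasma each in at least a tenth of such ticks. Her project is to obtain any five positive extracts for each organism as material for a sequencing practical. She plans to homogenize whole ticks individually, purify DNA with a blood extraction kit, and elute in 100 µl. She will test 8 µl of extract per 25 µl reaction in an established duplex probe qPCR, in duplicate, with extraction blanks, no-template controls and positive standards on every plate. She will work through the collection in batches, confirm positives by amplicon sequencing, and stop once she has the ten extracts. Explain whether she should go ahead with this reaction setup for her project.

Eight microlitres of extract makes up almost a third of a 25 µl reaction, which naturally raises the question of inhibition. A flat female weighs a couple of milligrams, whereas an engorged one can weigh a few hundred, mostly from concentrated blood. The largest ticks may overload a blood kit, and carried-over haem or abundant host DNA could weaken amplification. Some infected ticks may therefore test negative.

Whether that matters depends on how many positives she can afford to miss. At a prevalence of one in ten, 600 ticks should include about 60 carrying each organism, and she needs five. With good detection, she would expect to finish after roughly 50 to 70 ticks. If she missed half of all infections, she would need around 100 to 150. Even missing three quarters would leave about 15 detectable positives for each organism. So she has room for heavy losses, whichever ticks they fall on and however well the kit cleans them.

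Would anything she produces depend on a negative being true? It would if she were estimating prevalence or comparing feeding stages. She would then need to check inhibition in her own extracts, since results vary from one laboratory to another. But she is collecting any five positives for each organism, and a tick that fails to amplify is simply passed over. A screen that favours extracts which amplify readily even suits a practical.

What she does need is for the positives to be real and usable. The blanks and no-template controls should expose contamination, the standards will flag a failed run, and amplicon sequencing confirms what each product is. After duplicate testing, about 84 µl of each eluate remains for that confirmation and for the class.

She should use the reaction setup as written. At worst, inhibition is likely to cost her some extra batches.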